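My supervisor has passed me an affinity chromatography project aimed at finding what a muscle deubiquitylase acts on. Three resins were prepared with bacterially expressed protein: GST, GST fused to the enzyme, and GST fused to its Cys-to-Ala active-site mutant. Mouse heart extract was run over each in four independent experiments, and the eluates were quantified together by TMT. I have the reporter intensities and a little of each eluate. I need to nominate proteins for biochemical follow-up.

Above all, I must score the wild-type resin against GST and let those hits stand whatever the mutant did. I will start with twofold enrichment at 5% FDR, apply the same test to the mutant resin, and merge the lists.

It is tempting to demand stronger binding to the dead enzyme. The protein came out of bacteria free of ubiquitin, but heart extract supplies plenty. The mutant resin could have loaded up with it and become unavailable to substrates, in which case that demand would remove the proteins I want.

I will therefore use bait-normalised log2(mutant/wild type) just to describe each hit. A strongly negative value may mean that binding needs a vacant or intact active site.

I cannot assume blockage, because it has little direct support and some mutants trap well. The leftover eluates can go on a high-percentage gel for a ubiquitin blot. A high smear would fit trapping. Prominent mutant-specific mono- or di-ubiquitin would send the wild-type-only proteins to follow-up first, where I must still show that the enzyme removes their ubiquitin.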